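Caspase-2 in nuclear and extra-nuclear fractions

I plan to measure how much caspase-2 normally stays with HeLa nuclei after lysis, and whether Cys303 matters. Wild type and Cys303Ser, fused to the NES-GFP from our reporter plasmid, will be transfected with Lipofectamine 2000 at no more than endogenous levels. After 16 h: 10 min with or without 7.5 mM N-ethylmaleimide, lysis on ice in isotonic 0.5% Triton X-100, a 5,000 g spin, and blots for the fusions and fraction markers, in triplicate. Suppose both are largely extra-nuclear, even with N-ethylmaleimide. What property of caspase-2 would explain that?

The NES in your tag is a nuclear export signal, so no property of caspase-2 need be involved. It drives CRM1-dependent export throughout the 16 hours and could override caspase-2's own import signal, leaving both fusions cytoplasmic before lysis. Low expression does not prevent this. N-ethylmaleimide can inactivate CRM1, but ten minutes with a general alkylator that also impairs import is unlikely to refill the nuclei. You therefore could not conclude that caspase-2 normally leaks from nuclei, or that Cys303 is irrelevant to retention. Remake both constructs without the NES, confirm their location by imaging intact cells, and blot endogenous caspase-2 in the same fractions.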